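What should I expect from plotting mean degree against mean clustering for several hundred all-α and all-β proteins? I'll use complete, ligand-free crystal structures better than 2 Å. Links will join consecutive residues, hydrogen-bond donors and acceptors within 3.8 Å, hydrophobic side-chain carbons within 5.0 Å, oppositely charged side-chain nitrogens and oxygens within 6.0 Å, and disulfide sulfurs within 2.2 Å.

Best answer. Averaging a network built at one fixed setting can hide real differences, provided that the linking rule connects both kinds of object in much the same way. That probably explains why Cα networks overlap at 7–8.5 Å, although the same averages work in a narrow window near 5.5 Å.

Your rule, however, selects chemically interacting residues. It preserves separation across hydrogen-bond cutoffs of roughly 3.4 to 5.0 Å, and works best around the value you have chosen. Your structures are also the kind for which it is established.

Go ahead as planned. Expect two largely distinct clouds, with all-α proteins higher on both axes and a few proteins on the wrong side. An ordinary logistic regression on the two averages should classify most of them correctly.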